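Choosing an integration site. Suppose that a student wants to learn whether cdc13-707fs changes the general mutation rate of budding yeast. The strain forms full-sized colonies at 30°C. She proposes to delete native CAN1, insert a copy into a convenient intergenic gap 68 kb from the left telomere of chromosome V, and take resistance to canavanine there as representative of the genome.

A site can look comfortably internal and still be within reach of the telomere. In this mutant, faulty capping lays bare long single strands, which acquire extra mutations through polymerase ζ while growth remains normal. The increase is roughly sevenfold near 30 kb, fourfold near 50 kb and twofold near 70 kb, and is gone just beyond 90 kb. The student would therefore risk reporting a local doubling as a property of the whole genome.

The sound design uses pairs of mutant and wild-type strains, with the sole CAN1 at about 50 kb, at her proposed site, or just beyond 90 kb. At least twelve colonies of each are grown for three days at 30°C, then diluted onto rich and canavanine media at 23°C. The rate μ follows from μ = f/ln(Nμ), in which f is mutant frequency and N is cells per colony. Medians are compared within pairs, with 95% confidence intervals.

An excess that declines inward supports a telomeric source, whereas a level excess suggests a general mutator. She should build all three pairs and judge by that pattern.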